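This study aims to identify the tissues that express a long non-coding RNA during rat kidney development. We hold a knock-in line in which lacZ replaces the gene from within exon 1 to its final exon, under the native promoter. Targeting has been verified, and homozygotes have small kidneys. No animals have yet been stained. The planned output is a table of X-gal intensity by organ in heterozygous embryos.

The replacement begins in exon 1 and removes the first intron, and this allele has no record as a reporter. Such designs often work, but at mouse Hotair a near-complete replacement yields the phenotype without faithful staining, whereas an exon 2 allele provides both. That single locus supplies no failure rate for rats. We will treat our reporter as unvalidated despite the small kidneys.

Validation will precede organ scoring. About five heterozygotes, at the stage equivalent to mouse embryonic day 12.5, will be stained for up to 24 hours with wild-type littermates and proven lacZ-positive embryos. Absence of specific staining will be an allowed outcome. Stage-matched wild types will undergo in situ hybridization.

If staining matches the RNA, scoring will proceed. If the positive control fails, staining will be repeated. If both RNA and staining are absent, other ages will be sampled.

If RNA is present and the control stains but heterozygotes are blank, we will suspect the allele, build the table from hybridization, and reserve the line for kidney phenotyping.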